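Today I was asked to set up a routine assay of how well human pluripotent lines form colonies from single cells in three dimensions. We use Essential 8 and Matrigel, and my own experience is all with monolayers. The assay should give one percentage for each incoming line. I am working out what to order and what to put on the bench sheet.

The purchase that matters is serum albumin. My monolayer habit is to trust Y-27632 after dissociation, but cells spread thinly through a gel still die with only that protection, and good lines would look poor. Essential 8 supplies no albumin. Providing both should bring survival close to what 10% CloneR gives, although the mechanism is untested.

My seeding medium will therefore be Essential 8 with 1% (w/v) albumin, 10 µM Y-27632 and 2 µM IWP2, the last to suppress mesoderm. I will mix about 3,000 cells in 100 µL of it with 100 µL Matrigel per 35 mm dish, allow 30–60 minutes at 37°C, and cover with 3 mL more. Albumin comes out after 24 hours, while IWP2 stays throughout and Y-27632 stays for now. On day 5, I will report 100 × colonies / cells seeded.

The support for this is thin and other groups' experience is uneven. For each new line, I will run triplicates of inhibitor alone, albumin alone, both, and CloneR before trusting the recipe.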